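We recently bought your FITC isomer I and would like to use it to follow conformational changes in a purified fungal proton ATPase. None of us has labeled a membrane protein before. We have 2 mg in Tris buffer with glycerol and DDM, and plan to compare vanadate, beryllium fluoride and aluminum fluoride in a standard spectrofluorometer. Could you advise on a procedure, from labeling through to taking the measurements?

I would label briefly with a small excess of FITC, aiming for the reactive lysine in the nucleotide site. This blocks ATP hydrolysis, but phosphate analogues should still bind. Start with 100 to 200 µg, since a useful signal change isn't guaranteed.

For labeling:

- Confirm activity, then desalt into 50 mM HEPES-KOH at pH 8.0 with your usual glycerol and DDM, because Tris competes for the dye.
- Dissolve FITC fresh in dry DMSO. Add 20 to 50 µM to protein at 0.5 to 1 mg/mL, keeping DMSO below 2%.
- Incubate for 20 to 30 minutes at room temperature in the dark, alongside a dye-free sample and one protected with 5 mM MgADP.
- Quench with 50 mM Tris and desalt twice into 100 mM MOPS-KOH at pH 7.0 with 5 mM magnesium chloride, glycerol and DDM.
- Image an unstained SDS gel. A fluorescent band near 100 kDa that weakens with ADP indicates specific labeling. If protection is poor, reduce the dye or time.

Measure 10 to 20 µg/mL protein in the MOPS buffer at 25 °C, with excitation at 495 nm, emission at 520 nm and slits of 2 to 5 nm. Once the baseline is steady, treat separate samples with:

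- Orthovanadate at 100 µM, from a pH 10 stock boiled until colorless.
- Sodium fluoride at 5 mM, then 50 µM beryllium sulfate. Beryllium is carcinogenic, so buy a solution and collect the waste.
- Sodium fluoride at 5 mM, then 50 µM aluminum chloride, subject to the checks below.

Follow each to a plateau in triplicate and report the percentage change, corrected for dilution. Changes may be only a few percent, so include buffer and fluoride-only controls. Also test each complete mixture on free fluorescein and denatured labeled protein, watching pH, because acidic metal stocks can dim the dye and mimic a conformational change.

Aluminum fluoride at around 1 mM can also quench bound FITC nonspecifically, swamping the real signal. This may not happen with your pump at 50 µM, but trust the trace only if both dye controls stay flat at a dose that fully inhibits unlabeled enzyme. Otherwise, study that state by trypsin digestion.

If specifically labeled protein doesn't respond, try adding about 0.1 mg/mL asolectin, then fall back on limited trypsin digestion of unlabeled protein.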